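A physiologist naturally assumes that each tiny spontaneous voltage blip in a muscle represents one packet of transmitter. At hyperexcitable fly synapses, several packets probably arrive together. Dividing a full response by this oversized unit gives too few packets.

Fish spotters may likewise log several distant schools as one sighting. Sightings become fewer and bigger although no extra fish are missed. In both cases, a group enters the record as an individual.

**Exercise.**

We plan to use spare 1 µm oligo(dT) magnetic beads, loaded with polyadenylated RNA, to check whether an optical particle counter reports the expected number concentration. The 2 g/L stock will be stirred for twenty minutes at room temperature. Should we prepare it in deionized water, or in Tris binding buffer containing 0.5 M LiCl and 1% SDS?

**Solution.** The check equates one detected object with one unit. Whenever units travel together, their number reads low and their size high. Here a bead corresponds to a packet or school, and a counter pulse to a blip or sighting. Clumping would make a sound instrument seem to miss particles. Unlike a spotter's grouping, however, it is physical and can be undone.

Which liquid prevents it must be learned by measurement. Although salt screens repulsion, these loaded beads stay near 1.1 µm in the salt/SDS buffer, yet can reach 3–6 µm within minutes in vigorously stirred water. RNA probably links them, and SDS probably protects them.

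Choose the buffer. Probe-sonicate for one minute at about 50 kW/m³, run a buffer blank, and confirm single beads by microscopy before counting.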